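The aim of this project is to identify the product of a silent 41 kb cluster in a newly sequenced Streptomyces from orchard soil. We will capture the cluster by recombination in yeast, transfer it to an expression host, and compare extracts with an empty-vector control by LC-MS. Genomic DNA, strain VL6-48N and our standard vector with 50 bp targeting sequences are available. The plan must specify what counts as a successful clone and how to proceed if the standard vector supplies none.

A clone will count as correct when PCR detects both ends and the middle of the cluster. Colony totals will not serve, because some background survives selection.

If the standard vector delivers correct clones, we will keep it. If it yields nothing or mainly empty plasmid, we will use 1 kb arms flanking the complete ADH1 promoter-URA3 cassette, together with counter-selection. This design recovers Streptomyces clusters that 50 bp hooks inside the cassette miss. The existing hooks cannot be enlarged to that size in place, as only about 130 bp fits between promoter and gene. Nor will we drop counter-selection to make room, since long arms alone leave difficult targets swamped by empty vector.

Construction will begin with amplification of about 1 kb from each boundary. Both arms must lie on one genomic restriction fragment and retain their genomic order and orientation. The insert in the backbone will read left arm, ADH1 promoter, short linker with a unique PmeI site, URA3, right arm. There will be no second URA3.

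We will open the vector with PmeI, as the arms need not be terminal. Simple rejoining restores URA3 expression and kills the cell on 5-fluoroorotic acid (5-FOA), whereas recombination at both arms exchanges the cassette for the cluster. VL6-48N spheroplasts will receive 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA. Plates will select for the backbone's yeast marker and contain 1 mg/ml 5-FOA.

The benefit is established for closely related Streptomyces clusters in one yeast strain and vector family, and our cluster may be unrelated to those. We will therefore include an equal amount of short-hook vector in parallel, with the same spheroplasts, digest and plates, and compare numbers of correct clones. Clones passing all three PCRs will advance to expression and LC-MS.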